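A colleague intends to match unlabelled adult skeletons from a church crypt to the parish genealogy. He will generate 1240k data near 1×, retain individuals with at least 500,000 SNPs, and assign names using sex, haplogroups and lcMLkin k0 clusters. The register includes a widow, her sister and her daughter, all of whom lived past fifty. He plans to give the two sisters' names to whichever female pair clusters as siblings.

All three women would share mitochondria and look mature, leaving k0 to decide their identities. Yet lcMLkin can call a mother and daughter siblings at this coverage, conceivably through genotyping errors. He should run ancIBD after individual GLIMPSE imputation, plotting count against summed length for segments over 12 cM. Mother and daughter share essentially every autosome from end to end, while sisters share about three quarters, more patchily. Mismatch rates in 1 Mb windows, steadier for parent and child, can help with borderline pairs. He should assign names where these patterns and the aunt-niece link agree, and otherwise withhold them.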